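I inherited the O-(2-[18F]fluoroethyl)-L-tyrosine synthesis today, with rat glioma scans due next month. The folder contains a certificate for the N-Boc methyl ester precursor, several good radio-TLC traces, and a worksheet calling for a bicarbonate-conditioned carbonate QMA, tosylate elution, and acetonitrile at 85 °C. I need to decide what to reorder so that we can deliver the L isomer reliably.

I should order the N-trityl tert-butyl ester, which can keep its configuration even with hydroxide. Our Boc methyl ester will probably racemize almost completely, since tosylate carries base off the resin. Boc with tert-butyl would only partly fix that. Bicarbonate makes the eluate more basic still, so I will rinse with 2 mL of water instead. The evidence for this precursor ranking is thin, and TLC cannot test it. Once a racemate resolves on chiral HPLC, I will compare precursor and product using ee = 100 × (S − R)/(S + R).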